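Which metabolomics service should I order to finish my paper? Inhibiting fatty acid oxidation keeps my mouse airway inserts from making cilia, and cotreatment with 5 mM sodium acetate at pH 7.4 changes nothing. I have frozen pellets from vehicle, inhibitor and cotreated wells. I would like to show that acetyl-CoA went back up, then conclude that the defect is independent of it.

You have no acetate-only wells. That concentration can halt airway differentiation by itself, conceivably by damping fatty acid oxidation, so showing restored acetyl-CoA would not secure your conclusion. Hold the order and score cilia with just acetate. If they decline, find a tolerated dose, if any, and redo the rescue. Meanwhile, see whether cutting cytosolic acetyl-CoA supply through SLC25A1 or ATP citrate lyase mimics your inhibitor. It can lower ciliation, although reports conflict. Check your own inserts for depletion using histone acetylation, and try knockdown or BMS-303141 before writing "no effect."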